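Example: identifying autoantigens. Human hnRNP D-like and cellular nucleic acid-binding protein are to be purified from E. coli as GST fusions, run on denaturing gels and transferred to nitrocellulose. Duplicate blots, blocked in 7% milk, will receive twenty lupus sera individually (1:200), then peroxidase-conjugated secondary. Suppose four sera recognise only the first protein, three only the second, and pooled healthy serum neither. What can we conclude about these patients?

Let's start with what makes a band. Peroxidase marks wherever human antibody has stuck, and each lane offers three candidates: the human protein, its GST tag and any E. coli proteins that came through purification.

Suppose there were no autoantibodies and these patients simply had antibodies to GST. Both fusions carry the same tag, denatured in the same way, so we would expect those sera to recognise both. Unequal loading might hide one band, but it would favour the same fusion every time. We instead have four sera picking one protein and three picking the other. Each fusion thus serves as a tag control for the other, and the same pattern argues against general stickiness or direct binding by the secondary.

What about bacterial contaminants? People commonly have antibodies to E. coli, and a healthy pool does not represent every individual. To fool us, though, a contaminant would have to be specific to one preparation and run at that fusion's position, and we would need a second such coincidence to explain the other group. With GST adding about 26 kDa, we expect the CNBP fusion near 45 kDa and the hnRNP D-like fusion at roughly 60 to 75 kDa, depending on isoform. Bands at those positions make contamination an unlikely explanation.

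We should also ask what could hide a signal. These proteins are denatured and lack human modifications, so antibodies that need a folded structure or methylated arginines could be missed. That limits what the negatives mean without weakening the positives.

We can reasonably conclude that four of the twenty patients have autoantibodies recognising hnRNP D-like and three others have autoantibodies recognising CNBP, probably against linear, unmodified epitopes. The remaining thirteen have none detectable in this format. This identifies both proteins as autoantigens in subsets of these patients, without establishing that the antibodies are specific to lupus or cause disease.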